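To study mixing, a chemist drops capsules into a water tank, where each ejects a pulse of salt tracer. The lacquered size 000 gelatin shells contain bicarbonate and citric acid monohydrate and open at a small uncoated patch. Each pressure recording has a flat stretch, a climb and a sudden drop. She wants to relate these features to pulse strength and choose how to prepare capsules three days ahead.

Start with the climb. After a lag L, pressure rises at roughly a constant rate r, so P = r(t − L), where t is time since immersion.

The patch is wet from the outset and probably weakens throughout. As a simple approximation, let the pressure it can hold be S = S₀ − kt, where k is its rate of weakening.

Bursting occurs when P = S, giving t = (S₀ + rL)/(r + k). Substitution gives:

Burst pressure = (S₀ − kL) × r/(r + k).

Whenever k is positive, a longer lag or a shallower climb lowers the result. If k is zero, as for a water-resistant outlet, speed has no effect.

Drying the acid, the obvious storage precaution, slows gas production because little water crosses the lacquer to replace what was removed. The penalty can exceed half the pressure. Granulating or coating the powder also slows it.

The first solution is therefore to preserve the reaction's water and exclude atmospheric moisture:

1. Keep the monohydrate undried, using 420 mg of a 1.2:1 bicarbonate-to-acid mixture by mass.
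2. Mix, fill and seal with UV-curing glue at 15–19% relative humidity.
3. Heat-seal in foil within that atmosphere.
4. Store at room temperature without desiccant, so shells do not turn brittle.

Over three days, pressure should remain similar despite somewhat later firing, so treat the equation as a guide only.

The second solution, needed if the acid is dried for steady timing, is to reduce k. An enteric covering does this during a 30-minute acid soak, then dissolves above pH 5.5. She would have to add that soak before the tank.

Softening is a likely explanation rather than a proven one. She should record at least five fresh and five stored capsules, plot burst pressure against burst time, and check that the stored ones are strong enough.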